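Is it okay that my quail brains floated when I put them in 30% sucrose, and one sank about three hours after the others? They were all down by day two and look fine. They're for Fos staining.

Yes, that's completely normal. Fixed brains float because 30% sucrose is denser than the tissue, and they sink as it soaks in. A three-hour difference is easily explained by brain size and won't matter for Fos staining.

Now that they're all down, they're ready to freeze and section. If you need a few days, keep them in sucrose at 4°C. For a longer wait, blot them, freeze on powdered dry ice and store tightly wrapped at -80°C.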